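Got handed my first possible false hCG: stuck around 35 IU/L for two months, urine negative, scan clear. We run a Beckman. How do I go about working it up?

Start with another manufacturer's assay, and ask the clinician to hold methotrexate or surgery while she's stable. Antibody interference is likeliest, but 35 IU/L is near urine test cutoffs, so that negative isn't proof.

1. Get her age, recent pregnancies, renal function and any hCG injections, and save serum and first morning urine.
2. Send serum for total hCG on a Roche or Abbott. A negative result strongly supports interference, while a similar one suggests real hCG.
3. Run twofold, fourfold and eightfold dilutions in the assay diluent. Recovery outside roughly 80 to 120% suggests interference.
4. Use a heterophile blocking tube, typically 500 µL for an hour, alongside untreated serum and a known positive. A fall of over half is convincing, but normal blocking and dilution results don't exclude interference.
5. If it looks real, check FSH. Above about 45 IU/L suggests pituitary hCG, though 35 is high for that. Suppression after three weeks of a combined pill, if suitable, confirms it.

Real, unexplained hCG needs gynecology review for retained tissue, ectopic pregnancy, quiescent trophoblastic disease or a tumor. Send conflicting results to an hCG reference laboratory. If it's false, flag her record, because other immunoassays may be affected.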